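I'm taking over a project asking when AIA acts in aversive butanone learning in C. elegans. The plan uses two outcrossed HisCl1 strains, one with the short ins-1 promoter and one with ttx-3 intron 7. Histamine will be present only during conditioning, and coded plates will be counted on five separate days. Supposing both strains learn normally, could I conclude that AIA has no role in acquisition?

Two strains sound reassuring, but both take away the same single piece, and I see only whether the whole still works. Anything backing up that piece would fool me twice. I'm reminded of vinculin, which keeps itself folded through two internal contacts. Undo one and it still won't condense with its binding partner, although that contact really does help close it.

For me, the remaining contact would be other neurons, which probably carry learning while AIA is quiet. Both drivers do leave this behavior intact, so I'd risk wrongly assigning AIA to some later stage, or to none. I couldn't even exclude insufficient silencing.

The informative strain is a less specific one: a gcy-28d::HisCl1 line covering AIA and several other cells, in which histamine during conditioning all but prevents learning. I'll reproduce that with 10 mM histamine and 1 mM butanone for 90 minutes. Next I'll deplete HisCl1 in AIA using sense and antisense RNA under the long ins-1 promoter, with GFP knockdown to map its reach. If learning reappears, I can place AIA in a circuit needed during conditioning.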